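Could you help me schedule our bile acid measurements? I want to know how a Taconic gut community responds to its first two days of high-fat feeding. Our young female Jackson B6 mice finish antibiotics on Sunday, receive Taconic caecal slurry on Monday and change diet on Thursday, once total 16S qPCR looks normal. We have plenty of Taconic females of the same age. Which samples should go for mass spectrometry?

Send Thursday's pre-diet pellets and Saturday's, but change Monday's transfer, or both will reflect a half-assembled community. Slurry needs about a week. Instead, cage each recipient with one untreated Taconic female, which gives donor-like stool in around a day. Keep every pair together, remembering that donors will share the diet. Confirm by sequencing Tuesday's and Thursday's pellets against both colonies, since qPCR totals normalise without any transfer. If you later reverse the colonies, pilot that separately. Gavage sometimes works only one way despite antibiotics, and pairing may not rescue it.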